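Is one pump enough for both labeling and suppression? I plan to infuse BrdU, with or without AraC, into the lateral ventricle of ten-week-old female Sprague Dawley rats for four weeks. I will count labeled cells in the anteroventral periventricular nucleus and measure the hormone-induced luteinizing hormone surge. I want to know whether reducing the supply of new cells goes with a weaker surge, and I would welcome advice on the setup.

Yes, one pump is appropriate here. This arrangement causes trouble with lateral targets. In rats, ventricular BrdU labels few or no cells in those regions, and ventricular AraC leaves medial amygdala counts about unchanged. Such work calls for systemic BrdU and a preliminary check of knockdown in the target.

Your target, however, is the anteroventral periventricular nucleus. In young adult female Sprague Dawley rats, ventricular BrdU labels plenty of cells there, and adding AraC lowers their number. You can use the established regimen directly.

1. Prepare 4.5 µg/µL BrdU in artificial cerebrospinal fluid for the controls. For the treated group, prepare the same solution with 33 µg/µL AraC included.

2. Assign the rats randomly to the two groups and connect each pump to a lateral ventricle cannula. Infuse at 0.11 µL/h for 28 days.

3. Induce and sample the surge on the same schedule in both groups, so that timing does not become a second difference between them.

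4. Collect the brains, confirm cannula placement and stain sections from both groups together. Count BrdU-positive cells at matched levels of the nucleus, with the counter unaware of treatment.

5. Calculate knockdown as 1 − (mean AraC count ÷ mean control count), taking each rat as one observation. In adults, expect a reduction of roughly four-fifths. The expectation during puberty is nearer a third, although that age difference is uncertain.

6. Compare the surge between groups and report it alongside the knockdown.

Take care over the wording of your conclusion. The infusion affects several periventricular nuclei together, including the rostral suprachiasmatic nucleus. A weaker surge could therefore not be assigned to new cells in your nucleus alone, even with a large fall in its count.

Go ahead with the co-infusion as planned, and describe any hormonal change as an effect of a treatment that reduces new cells across several periventricular nuclei.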